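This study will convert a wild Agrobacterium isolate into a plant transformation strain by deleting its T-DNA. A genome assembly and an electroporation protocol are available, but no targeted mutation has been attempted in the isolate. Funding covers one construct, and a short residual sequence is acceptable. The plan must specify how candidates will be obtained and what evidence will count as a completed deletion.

Conventional exchange uses a suicide plasmid, which in some strains never integrates, leaving nothing for screening or counterselection to recover. We will therefore spend our single construct on a replicating, border-free pVS1 donor.

Markers will be chosen after plating untransformed cells. Provisionally, 1 kb arms will surround an FRT-flanked cassette encoding spectinomycin resistance and sfGFP. The backbone will encode sacB, eforRed and another resistance. Eight transformants will be cultured individually overnight without selection, then spread on M9 containing spectinomycin and 10% sucrose.

Resistance will not be scored as recombination, because free plasmid also confers it. Red colonies will be classified as retaining the backbone. Those remaining green without red after restreaking will be candidates, and only PCR from outside both arms will establish replacement.

Completion will require Flp excision, loss of the Flp plasmid, and sequencing that shows an otherwise intact Ti plasmid. The strain must also deliver a reporter and form no galls where its parent does.

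Because this design has little validation, we will set screening numbers from our initial yield of confirmed replacements.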